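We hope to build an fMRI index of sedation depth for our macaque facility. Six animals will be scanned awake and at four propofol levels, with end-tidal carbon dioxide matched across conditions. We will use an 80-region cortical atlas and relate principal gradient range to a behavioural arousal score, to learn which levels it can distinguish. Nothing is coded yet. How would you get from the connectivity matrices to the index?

Carbon dioxide effects on the BOLD signal would usually be my first question, but you are matching that across conditions.

An index has to preserve differences between neighbouring conditions while reducing thousands of numbers to one. Wherever such a reduction drops faint features or bunches its values, distinct conditions can receive much the same score, and the quantity itself gets blamed.

For you, the reduction begins with row density and the similarity kernel. The standard 10% density leaves around eight connections per region, and normalized angle shrinks a similarity gap of 0 to 0.5 into one of 0.5 to 0.67. Together they can miss even the difference between waking and anaesthesia. Diminished contrast is probably responsible, though this remains a hypothesis. Adopting them by habit could lead you to abandon a usable index.

Build in a broad comparison of kernels and densities from the start, because cosine or 50–90% density can uncover contraction that the standard choices leave undetected. Alpha has so little effect that 0.5 will do. The evidence is too slight to name a universally best pipeline.

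Settle on cosine at 10% as your primary index before looking at the arousal scores, and compute normalized angle versions at 10%, 50% and 90%. Make sure that each affinity graph forms one connected piece, and move all scans to a higher density if any does not. Calibrate each version separately, since raw ranges are not comparable between settings, and report standardized differences between sedation levels for all four.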